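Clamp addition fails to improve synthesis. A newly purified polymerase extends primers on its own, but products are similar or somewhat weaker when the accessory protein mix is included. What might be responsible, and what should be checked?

The likeliest explanation is that the clamp isn't being loaded, or that the polymerase can't bind it. The quickest way to separate these is to test a known clamp-dependent polymerase with the same mix and substrate.

If that control also fails, check loading. Use a fresh loader aliquot, about 1 mM fresh ATP and 5 to 10 mM magnesium. Clamps slide off short linear DNA, so use a primed circle or block the ends with biotin and streptavidin. Coat long templates with single-strand binding protein.

If the control is stimulated, examine your construct. A truncation, proteolysis or nearby tag can compromise a clamp-binding motif, which may be terminal or internal. Check the sequence and intact mass, move the tag if needed, and confirm that the clamp comes from a compatible species. In human Polη, losing all these motifs makes the clamp inhibitory, probably because loading obstructs the primer end. Other polymerases may differ, but if yours is blocked this way, omitting either clamp or loader should restore basal activity.

The mix could also inhibit through added salt or excess protein, such as loader sitting on the primer end. Run a matched buffer control, omit each component in turn, and titrate down whichever one inhibits.

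Finally, the assay may hide stimulation if the polymerase already finishes the template unaided. Use less enzyme than primer, a template several kilobases long and a short time course, then compare product lengths. Some polymerases normally gain little from a clamp.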